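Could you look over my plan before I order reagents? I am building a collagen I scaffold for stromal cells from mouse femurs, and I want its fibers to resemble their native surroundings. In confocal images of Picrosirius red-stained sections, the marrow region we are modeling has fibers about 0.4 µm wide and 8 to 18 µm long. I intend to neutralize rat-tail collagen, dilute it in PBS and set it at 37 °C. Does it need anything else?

Your plan is suitable as it stands. Ordinary gels fall short when the target has long bundles over 1 µm wide. That calls for crowding with 8 kDa polyethylene glycol at 100% fractional volume occupancy, which lengthens and thickens fibers. Your marrow fibers are under 0.5 µm wide and under 20 µm long, which is what uncrowded collagen already resembles. Neutralize to pH 7.5, cast, and incubate for one hour at 37 °C. Then confirm the dimensions by confocal reflectance, analyzing gel and tissue images in the same way.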